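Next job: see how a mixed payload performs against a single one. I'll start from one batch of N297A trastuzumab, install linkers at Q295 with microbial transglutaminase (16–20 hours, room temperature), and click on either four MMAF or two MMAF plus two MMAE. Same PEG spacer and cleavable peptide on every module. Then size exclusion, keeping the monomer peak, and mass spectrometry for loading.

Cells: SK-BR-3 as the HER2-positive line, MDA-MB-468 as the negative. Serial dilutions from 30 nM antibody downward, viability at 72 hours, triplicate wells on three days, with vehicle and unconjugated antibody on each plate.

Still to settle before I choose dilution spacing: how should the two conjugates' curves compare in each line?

Let's ride along with the antibody. It tolerates a night at room temperature, acquiring a linker at each Q295, branched to give four drugs in total. Could that cargo spoil binding or make it sticky? We are in the Fc, far from the HER2-binding loops, with modest loading, matching PEG spacers and aggregates removed. MMAE adds some hydrophobicity, but hardly enough to separate the curves.

On SK-BR-3, we bind, enter over hours and release drug in lysosomes. Charged MMAF stays inside, while MMAE can leak out and enter neighbours. Even losing all the MMAE would only halve the payload, and abundant HER2 delivers plenty. Cells arrest as they reach mitosis, so some slow dividers will remain at 72 hours. On MDA-MB-468, we mostly float outside, with little uptake or drug release.

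So we expect nearly overlapping SK-BR-3 curves, probably within twofold, with midpoints roughly 0.01 to 0.2 nM and much deeper killing than antibody alone. Both MDA-MB-468 curves should stay essentially flat through 30 nM. Twelve threefold dilution points, reaching about 0.2 pM, should cover both plateaus, with twofold spacing around the midpoint if we later want to resolve a small difference.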